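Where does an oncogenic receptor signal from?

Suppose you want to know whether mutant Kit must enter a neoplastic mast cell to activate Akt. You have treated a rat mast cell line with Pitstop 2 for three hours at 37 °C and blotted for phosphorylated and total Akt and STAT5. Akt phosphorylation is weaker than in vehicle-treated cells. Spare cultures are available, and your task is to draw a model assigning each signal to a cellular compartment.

The model depends on having moved the receptor without changing its amount. Mutant Kit normally enters through clathrin-coated pits, carries little ubiquitin and is degraded slowly. Closing those pits appears to send it through a raft-dependent route, where it gains more ubiquitin and is visibly depleted within three hours. Weaker Akt phosphorylation could therefore just reflect less Kit. Sucrose and AP-2 knockdown also deplete it, so repeat the experiment with both routes closed.

1. Dissolve Pitstop 2 and filipin in DMSO, making the filipin fresh and shielding it from light.
2. Prepare imaging and lysis sets, each comprising vehicle, Pitstop 2, filipin and the combination.
3. Use 50 µM Pitstop 2 and 1 µg/mL filipin, added simultaneously in the combination, for three hours at 37 °C. Sucrose at 0.45 M can replace Pitstop 2 but causes osmotic stress.
4. Fix the imaging set in 4% paraformaldehyde for 20 minutes, permeabilise, and stain for Kit and transferrin receptor.
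5. Blot the lysates for both receptors and PI3K p85, separating mature Kit (about 160 kDa) from immature Kit (about 145 kDa). Transferrin receptor can also fall, so it is no loading control.
6. Divide mature Kit by p85 and compare with vehicle. Require both a preserved ratio and plasma membrane staining. Blocked transferrin uptake proves neither.
7. If the combination fails, titrate filipin while watching membrane integrity, and consider whether serum is binding the drugs.
8. Divide each phosphoprotein by its total, using filipin alone to reveal effects of cholesterol disruption.

Retention is predicted to reduce Akt activation, which arises at endolysosomes, and spare STAT5 activation, which arises at the endoplasmic reticulum. That outcome is not established. Rescue itself has only qualitative support from one mouse line, and findings vary between laboratories, so verify it in these rat cells before drawing the model.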